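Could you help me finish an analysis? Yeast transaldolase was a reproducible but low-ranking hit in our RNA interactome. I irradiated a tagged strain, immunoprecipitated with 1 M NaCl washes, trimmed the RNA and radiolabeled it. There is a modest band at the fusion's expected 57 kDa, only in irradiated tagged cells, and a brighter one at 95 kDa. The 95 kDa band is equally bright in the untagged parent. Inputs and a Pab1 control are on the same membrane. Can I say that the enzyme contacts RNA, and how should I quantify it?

You very probably can, and measuring at the expected mass is the right plan.

A band at an unexpected size needs investigation when it depends on the tagged protein. It may then be a scarce form that binds RNA well, or a fragment produced after lysis. Your 95 kDa signal is just as strong in the untagged parent, so it comes down independently of your fusion. Treat it as background and proceed normally.

1. Confirm that Pab1 gave UV-dependent label, which shows that crosslinking and labeling worked as intended.

2. Save an unsaturated image of the whole membrane, then probe that membrane for the tag. Take short and long exposures, and confirm that the 57 kDa label lies on or just above the fusion.

3. Compare inputs and recovered protein with and without UV. Similar recovery ensures that the blank unirradiated lane is not simply a failed pulldown.

4. Draw a box around the 57 kDa radioactivity and subtract the counts in the same box in the irradiated untagged lane. Leave the 95 kDa band out.

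5. Divide the remainder by the fusion's unsaturated tag signal, and repeat with independent cultures to establish reproducibility.

6. Show the uncropped membrane in your figure, so that readers can see the upper band in the parent strain.

If those routine checks hold, report that transaldolase crosslinks to RNA in cells. Avoid converting its signal relative to Pab1 into an affinity or a bound fraction, because counts also depend on how efficiently each protein crosslinks and how readily its RNA is labeled. Its low interactome rank could reflect low affinity, poor crosslinking or a preference for RNA without a poly(A) tail.

The upper band gives you no reason to move the tag, run lysate incubations or book mass spectrometry. Your control has already accounted for it.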